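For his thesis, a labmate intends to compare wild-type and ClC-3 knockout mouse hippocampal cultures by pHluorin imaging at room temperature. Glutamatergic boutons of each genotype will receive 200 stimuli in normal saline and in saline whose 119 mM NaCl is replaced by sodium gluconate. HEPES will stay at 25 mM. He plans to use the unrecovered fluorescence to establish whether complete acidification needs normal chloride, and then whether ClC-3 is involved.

The wild-type reference needs repair before the knockout can be interpreted. Wild-type vesicles fail to finish acidifying in gluconate with 25 mM HEPES, but they do finish at equally low chloride in 5 mM HEPES or in methanesulfonate. His buffer-matched control cannot reveal this, and a genotype difference in the plateau would be ambiguous.

For each genotype, he should record gluconate in 5 mM HEPES and methanesulfonate in 25 mM, alongside chloride controls with the corresponding buffer. He should fit final fluorescence and measure acidification speed with a rapid acid quench after stimulation.

Once his recordings bear it out, he can safely write, "In wild-type boutons, lowering chloride slowed reacidification without preventing its completion." His discussion could add that the likeliest explanation is reduced chloride efflux, giving less support to the glutamate loading that maintains proton pumping. Writing "These data demonstrate that chloride efflux drives glutamate loading" would overreach, and "Full acidification requires normal chloride" would be wrong. He should link ClC-3 to the chloride effect only if the genotypes respond differently under both revised conditions.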